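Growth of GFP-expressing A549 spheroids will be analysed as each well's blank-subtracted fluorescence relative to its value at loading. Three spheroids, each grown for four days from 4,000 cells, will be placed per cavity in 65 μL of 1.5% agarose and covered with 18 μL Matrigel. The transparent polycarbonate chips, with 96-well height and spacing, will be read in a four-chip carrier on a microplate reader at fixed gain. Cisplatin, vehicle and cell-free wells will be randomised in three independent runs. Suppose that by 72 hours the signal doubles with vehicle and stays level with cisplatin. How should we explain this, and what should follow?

My first thought is whether the reader tracks tissue faithfully in this chip. Polycarbonate and Matrigel add background, and spheroid height affects light collection. But cell-free wells remove the background, the gel holds the spheroids in place, and dividing by each well's starting value cancels fixed optical differences. To manufacture this result, an optical error would have to grow to twofold and follow treatment across randomised wells in three runs. I find that very unlikely.

Next I wonder what a level GFP signal means biologically. GFP is long-lived, and cisplatin-arrested cells can enlarge and keep making it, while cells that lose membrane integrity release it. Fluorescence per cell could therefore rise, or released protein could linger in the well. Either would make me underestimate cell loss, so neither explains away the drug effect. For the treated spheroids to have grown normally, their signal per cell would have to halve, and cisplatin is not a plausible quencher at culture concentrations. Meanwhile, one doubling in three days seems reasonable for embedded A549 spheroids.

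I would explain the result as roughly a doubling of fluorescent tissue with vehicle and suppression of net growth by cisplatin, most likely through DNA damage causing arrest with some death. The flat signal alone cannot separate arrest from division balanced by killing. I would follow with endpoint imaging of spheroid size, a red dead-cell stain and EdU labelling, then a dose series and a washout to see whether growth resumes. The plate-reader analysis can stay as planned.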